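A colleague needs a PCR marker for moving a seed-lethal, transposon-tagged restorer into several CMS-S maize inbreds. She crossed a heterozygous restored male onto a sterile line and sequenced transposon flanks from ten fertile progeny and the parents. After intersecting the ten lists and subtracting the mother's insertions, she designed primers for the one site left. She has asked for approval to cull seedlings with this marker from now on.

The marker is premature, because the intersection may have removed the causal insertion. Only restored pollen could father these plants, and knockouts at many loci restore it. One of the ten could therefore owe its fertility to a new mutation. If that happens in 5% of progeny, the chance of losing the true site is 1 − 0.95^10, or about 40%. The surviving site might be a bystander, and culling on it could lose the restorer.

She should refilter at eight of ten, the strictest cutoff giving over 95% retention at that rate, and keep near misses alongside her perfect match. The real rate is poorly known, so she should update it while genotyping a larger family.

Next she should confirm fertile noncarriers by PCR and cross them with known CMS-S heterozygotes for the original restorer. Normal kernels indicate a different restorer and leave the candidate standing. About half defective kernels indicate allelism and count against it. She can choose her marker once recombinants have separated any linked survivors.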